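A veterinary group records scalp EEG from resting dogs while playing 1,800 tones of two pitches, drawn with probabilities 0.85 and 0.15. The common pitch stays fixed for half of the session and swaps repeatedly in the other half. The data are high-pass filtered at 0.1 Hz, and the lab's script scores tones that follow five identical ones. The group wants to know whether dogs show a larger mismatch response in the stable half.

**1. How many deviants will the script find?**

A minimum run of k yields about N(pᵏq + qᵏp) deviants from N tones with probabilities p and q. With 900 tones per half and k = 5, that is 60, before artefact rejection.

**2. Why might that show a mismatch response yet miss its change?**

The change is smaller than the response, and its standard error, σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), is about twice as large. Here each n counts one tone type in one half, and σ is single-trial noise, which includes the drift that gentle filtering leaves.

**3. How should the group label its trials?**

It should require only two identical predecessors in both halves, taking each run's third tone as the standard. That gives about 115 deviants per half and nearly 30% less measurement error. It should prespecify this as primary, keep five as a sensitivity analysis, and match preceding run lengths across halves. Support comes from one human paradigm, so the group should compare both estimates and their confidence intervals in dogs.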